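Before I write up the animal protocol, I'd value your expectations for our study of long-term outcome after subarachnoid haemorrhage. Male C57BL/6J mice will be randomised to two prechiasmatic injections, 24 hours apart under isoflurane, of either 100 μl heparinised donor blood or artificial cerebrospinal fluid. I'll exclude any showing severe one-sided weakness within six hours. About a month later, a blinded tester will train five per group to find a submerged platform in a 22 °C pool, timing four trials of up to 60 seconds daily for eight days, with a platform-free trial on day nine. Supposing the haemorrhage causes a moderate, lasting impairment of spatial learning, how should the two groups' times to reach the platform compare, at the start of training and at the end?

The water maze was developed for rats, and its use of escape time as a measure of learning assumes an animal that swims competently, sees distant cues and keeps trying to escape. Mice chill faster and are more inclined to float. However, C57BL/6J mice are capable swimmers with pigmented eyes and learn this task reliably. Water at 22 °C and trials of at most 60 seconds are ordinary conditions for them, provided that they are dried and warmed between trials.

The haemorrhage could undermine the swimming assumption, since a slower mouse takes longer even when it knows the way. To turn a 20-second escape into a 35-second one, however, speed would have to fall by more than 40%. That is unlikely a month after a midline injection, with severely weak animals excluded and acute illness resolved. Swim speed and path length from the same trials would show any smaller contribution.

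Vision also deserves thought, because the injections are made near the optic chiasm. The controls receive the same needle passage and volume, so a misleading result would require a lasting, blood-specific loss severe enough to obscure large room cues. This is possible in an individual but unlikely to dominate the comparison, and a visible-platform session after the probe would check it.

The two groups should therefore start with similar times, roughly 45 to 60 seconds, because neither knows the platform's location and the time limit compresses any difference. Both should improve, but the controls should do so faster. By day eight, rough expectations are 15 to 25 seconds for controls and 30 to 40 seconds for haemorrhage mice, which should also spend less time in the target quadrant on day nine. With five per group the size of the gap will be imprecise, but the expected pattern is a shared start followed by longer times after haemorrhage.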